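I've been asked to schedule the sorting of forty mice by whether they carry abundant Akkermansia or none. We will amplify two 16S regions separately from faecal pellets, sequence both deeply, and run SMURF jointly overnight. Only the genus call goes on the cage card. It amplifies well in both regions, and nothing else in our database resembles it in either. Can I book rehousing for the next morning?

The model fixes something uncertain, equal yield across regions, and such errors land in the fitted output. I remember that assuming a surface coat everywhere on an artery makes probe microscopy assign coat lengths to bare patches.

Here, uneven PCR and read errors may well recruit extra references, leaving a longer list than one region would give. To change a cage card, though, they would have to move the reads into another genus. Recruits must resemble the reads they explain, and all such references are Akkermansia. Three candidates or thirty make the same call.

I'll use the joint run and book the morning slot.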